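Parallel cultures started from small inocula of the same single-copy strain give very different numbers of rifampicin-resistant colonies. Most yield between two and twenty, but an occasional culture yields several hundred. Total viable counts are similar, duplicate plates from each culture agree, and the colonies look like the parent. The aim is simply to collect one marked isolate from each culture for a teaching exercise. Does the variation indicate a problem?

No, this is just what you should expect. You have reproduced the Luria and Delbrück fluctuation experiment. Resistance mutations arise at random during growth, before the cells meet rifampicin. Most occur late and leave a few descendants, but an occasional early one produces a jackpot of hundreds. Your matching duplicates and similar viable counts show that plating and growth are consistent.

Go ahead and pick one well separated colony from each culture, including the jackpots. Restreak it once on the same rifampicin concentration, with the parent alongside as a negative control, then freeze a stock in 15 to 20% glycerol. Keep the plates dark, since rifampicin is light sensitive.

One per culture is the right design, because colonies from the same culture may be siblings, whereas those from separate cultures almost certainly arose independently. Resistance usually comes from changes in rpoB, some of which slow growth, so choose colonies of normal size if the exercise needs isolates that behave like the parent.

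Save the counts, too. Comparing the variation between cultures with that between duplicate plates would make a good extra lesson.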